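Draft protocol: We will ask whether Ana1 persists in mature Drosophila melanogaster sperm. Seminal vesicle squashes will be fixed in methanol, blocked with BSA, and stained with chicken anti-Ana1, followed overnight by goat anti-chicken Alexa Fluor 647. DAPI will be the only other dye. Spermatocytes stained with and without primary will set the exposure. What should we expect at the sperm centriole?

Comments: Bleed-through is unlikely, since DAPI and a far-red dye are well separated.

The weakness is that background is judged in one kind of cell and the answer is read in another. A detection reagent can bind a structure unaided, and a control says nothing about binding sites that appear only later in development.

Here, expect a spot at the nuclear base whether or not Ana1 remains, and thus a possible false claim of persistence. For unknown reasons, about nine in ten tested goat and donkey IgG secondaries label this region of mature sperm by themselves, while spermatocyte centrioles can look clean. Your primary is chicken, but goat anti-chicken is still IgG. The few chicken IgY and alpaca VHH conjugates tested leave the region blank, so revise as follows.

1. Use an anti-IgY VHH if available, or label the primary directly, which should avoid the spot but will be dimmer.
2. For labeling, react 2 mg/mL carrier-free IgY in 0.1 M bicarbonate, pH 8.3, with a tenfold molar excess of NHS-ester dye for one hour, then desalt.
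3. Stain mature sperm with the VHH alone, or with nonimmune IgY matched for dye load and concentration. Require a blank nuclear base at identical settings.
4. Confirm any positive result with fluorescently tagged Ana1.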